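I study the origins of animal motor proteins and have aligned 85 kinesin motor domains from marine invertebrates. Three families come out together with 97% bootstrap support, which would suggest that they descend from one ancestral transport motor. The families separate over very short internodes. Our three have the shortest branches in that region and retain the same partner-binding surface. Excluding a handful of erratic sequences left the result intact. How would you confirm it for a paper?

I would test whether a ranking of divergence predicts your group by itself. Conserved families can cluster through ancestral similarity while their true relatives attract each other elsewhere. Bootstraps reproduce that bias, and it can outlast removal of the worst sequences.

Begin with a chi-square test of each sequence's composition against the average, remembering that passing says nothing about rates.

Next, obtain two rankings independent of your tree. For the first, count unique substitutions per sequence in columns that are constant except in one or two sequences, counting two changes only when clearly independent. For the second, generate 100 random sequences as long as the alignment, using its mean amino acid frequencies. Analyze each separately with your data by parsimony, using 20 random addition orders, and note which tip or stem it joins. Frequent targets tend to be the most divergent.

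The essential part is to discard every sequence or group drawing at least 5% of attachments and start again, since the fastest branches disguise the next fastest. About four rounds is typical. Switch to comparing ranks when chance attachment approaches the cutoff.

Close relatives also mask each other's changes, so repeat both measures with just the slowest member of each surviving family. Now count only single unique substitutions, keeping a few outside sequences to define conserved columns. Refit likelihood branch lengths and compare terminals with internodes. Then map the binding surface and other functional differences, as common constraints could also unite your families.

If the three stay least diverged, especially beside the next slowest family, or function predicts the grouping, describe it as indistinguishable from artifact. If they turn out locally fastest, suspect long-branch attraction. Otherwise, accept it provisionally after model and sampling checks.

These diagnostics cannot disprove common descent. They rest mainly on one protein, without simulations or profile mixture models, so check shared indels and intron positions too.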